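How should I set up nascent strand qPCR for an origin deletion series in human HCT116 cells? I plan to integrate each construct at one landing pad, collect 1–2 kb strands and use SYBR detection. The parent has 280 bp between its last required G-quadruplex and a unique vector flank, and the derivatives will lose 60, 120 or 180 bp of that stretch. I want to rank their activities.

**Best answer:** Notice that any fixed spot in your flank will occupy a different place relative to each origin. When the portion being sampled changes along a series, you can get a convincing trend from the sampling alone.

Ancient DNA offers an example. Old dental plaque often contains a lookalike of a gum bacterium that lacks some of its virulence genes. Lump the two together, and a changing species mix looks like the evolution of virulence.

Your series would swap positions instead of species. A single amplicon would creep toward the motif, possibly suggesting that every deletion improves the origin.

In chicken DT40 cells, moving under 200 bp can alter enrichment roughly twofold, even with kilobase strands. For human cells that is a reason to check, so hold the distance constant and let the primers differ. From parent to shortest, centre them 50, 110, 170 and 230 bp into the flank, giving 330 bp throughout. Calibrate on each line's genomic DNA. Run all four pairs on two clones per construct and plot against distance from the motif. Equally strong origins should give overlapping profiles.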